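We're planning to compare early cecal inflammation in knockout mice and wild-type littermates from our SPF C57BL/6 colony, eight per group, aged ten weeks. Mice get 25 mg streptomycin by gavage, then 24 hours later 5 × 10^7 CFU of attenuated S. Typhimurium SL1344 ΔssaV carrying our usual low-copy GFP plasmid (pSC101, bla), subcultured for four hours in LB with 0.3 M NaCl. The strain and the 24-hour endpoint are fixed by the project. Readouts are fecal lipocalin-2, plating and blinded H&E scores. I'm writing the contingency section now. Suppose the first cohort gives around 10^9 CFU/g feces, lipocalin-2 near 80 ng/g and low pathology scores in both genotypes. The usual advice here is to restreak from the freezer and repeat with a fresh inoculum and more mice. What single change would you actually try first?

A load of 10^9 CFU/g would show that the inoculum was viable and had filled the gut, so a higher dose has little to offer. Lipocalin-2 near 80 ng/g is close to typical uninflamed values, and matching histology argues against an assay failure. With both genotypes near the floor, more mice would mostly measure the absence of inflammation more precisely.

The ssaV deletion is not a sufficient explanation. It disables SPI-2 secretion, whereas inflammation at 24 hours depends mainly on SPI-1, which the salted subculture should already induce. GFP expression can reduce invasion, but the plasmid is low-copy, in routine use and part of the fixed strain. A clone that has lost SPI-1 activity would fit the result, and restreaking could fix that. However, nothing stated points to a faulty culture, and this can be tested without spending another cohort.

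That leaves the gut environment. Streptomycin can open enough of a niche for Salmonella to grow while sparing commensals whose products, including propionate and butyrate, dampen invasion gene expression. Surviving flora could also slow early growth, so that counts are high at 24 hours but inflammation has barely begun. Either is only a possibility in this colony, but both would affect littermates alike and persist through an identical repeat. Ampicillin generally depletes gut anaerobes more broadly, and the plasmid's bla gene already supplies the resistance needed to use it. Residual drug would also favor plasmid retention, and neither the strain nor the endpoint would change.

The first change should therefore be to replace streptomycin with ampicillin, at a typical 20 mg by gavage 24 hours before infection. Confirm beforehand that the culture secretes SPI-1 proteins, and try the switch in a few wild-type mice alongside ampicillin-only controls before committing knockouts. Confidence is high that adding mice alone would not help, and moderate that ampicillin will restore a useful level of inflammation.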